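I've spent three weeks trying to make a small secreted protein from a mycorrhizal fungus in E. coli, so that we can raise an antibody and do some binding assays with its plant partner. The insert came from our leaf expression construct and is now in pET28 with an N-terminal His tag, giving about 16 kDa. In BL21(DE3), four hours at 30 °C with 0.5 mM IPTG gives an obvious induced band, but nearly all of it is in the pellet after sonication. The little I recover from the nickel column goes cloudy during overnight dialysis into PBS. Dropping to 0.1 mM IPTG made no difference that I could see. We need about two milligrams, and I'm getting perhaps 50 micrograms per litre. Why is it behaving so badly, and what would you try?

Check first whether the insert still encodes a signal peptide, either its own or a plant one from the leaf construct. Behind an N-terminal His tag, that hydrophobic stretch would stay attached and could explain both the pellet and the clouding. Run the translated insert through SignalP and, if it is there, reclone just the mature protein, dropping any leftover plant tags.

If it is already the mature form, count the cysteines. Small secreted fungal proteins often need disulphides, which form poorly in the BL21 cytoplasm however little IPTG you use. With several cysteines, I'd use SHuffle T7 Express and a cleavable His-MBP or His-SUMO fusion. Grow at 30 °C to an OD of 0.6, then induce with 0.1 to 0.2 mM IPTG overnight at 16 to 18 °C. With no cysteines, the fusion and cold induction in BL21 may be enough. Compare soluble and pellet fractions from 10 to 50 mL cultures before scaling up, and test cleavage early, because MBP can keep misfolded protein in solution.

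The dialysis may be adding to the trouble, since PBS is a poor choice if the pI is near 7.4. Stay at least one pH unit from the pI, with 300 mM NaCl and 5 to 10% glycerol. Add 1 mM EDTA after elution to catch leached nickel, and try a desalting column on a small aliquot first. For binding assays, look for a single gel filtration peak well clear of the void. If you can't get one, try periplasmic expression with a pelB leader or secretion from Pichia.

The antibody needn't wait, because denatured protein is usually fine for raising a serum for blots. Wash the inclusion bodies with 1% Triton X-100, dissolve them in 8 M urea and purify on nickel in urea. With your obvious band, a litre may well give two milligrams. Ask the antibody supplier how much urea they accept, or whether they take gel slices.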